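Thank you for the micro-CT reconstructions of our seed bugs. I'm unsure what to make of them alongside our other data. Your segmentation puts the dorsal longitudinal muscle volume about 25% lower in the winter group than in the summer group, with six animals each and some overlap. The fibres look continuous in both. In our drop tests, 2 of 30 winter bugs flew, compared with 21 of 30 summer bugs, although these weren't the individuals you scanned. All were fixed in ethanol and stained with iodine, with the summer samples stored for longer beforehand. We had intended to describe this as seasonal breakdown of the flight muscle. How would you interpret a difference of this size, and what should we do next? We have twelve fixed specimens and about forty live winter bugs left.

I wouldn't call this seasonal breakdown yet. My best reading is that the winter bugs have largely intact, perhaps somewhat smaller, muscles and are disinclined to fly, as is common in diapause. Full histolysis usually leaves thin remnants, whereas these fibres are continuous. A 25% difference with six per group and some overlap is uncertain, and could partly reflect body size, sex or preparation. Ethanol and iodine both shrink tissue. Longer storage should, if anything, have shrunk the summer muscles more and hidden some of the difference, but storage and season can't be separated here.

The difference in drop tests is convincing, though dormant insects that can fly may not respond to being dropped, and we can't link it to muscle size in individuals. I'd proceed in this order.

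1. Use the existing scans to scale muscle volume to thorax size, check the sexes, and measure a leg muscle as a shrinkage control. If that differs similarly, the effect isn't specific to flight muscle.
2. Weigh and flight test all the live bugs after a couple of hours at the summer test temperature, giving each three attempts. Try the nonfliers with something they normally flee, with escape on foot blocked. A wet tile standing in water can work for dormant darkling beetles that avoid wetness, but seed bugs may need a different stimulus, so pilot it on a few. Flight in either test shows ability. Dissect about eight straight away, noting muscle size and colour, fat and reproductive state.
3. Split the rest between winter conditions and about 25 °C with long days, giving both seeds and water. Retest at two days, then weekly for three or four weeks, always at the same temperature. Flight within two days argues against breakdown, while slower recovery could mean either regrowth or the end of diapause.
4. Scan six to eight per group with known flight results, using identical fixation, storage and staining times. Take them when flight returns, because some seed bugs break down their muscles once egg laying starts.
5. Section a few of each for histology, freshly fixed in an aldehyde fixative. Degenerating fibres would support breakdown, and this is the best fallback if flight never returns.

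For now, I'd write that "winter bugs flew less often in drop tests and tended to have smaller dorsal longitudinal muscles, with no visible loss of fibre continuity."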